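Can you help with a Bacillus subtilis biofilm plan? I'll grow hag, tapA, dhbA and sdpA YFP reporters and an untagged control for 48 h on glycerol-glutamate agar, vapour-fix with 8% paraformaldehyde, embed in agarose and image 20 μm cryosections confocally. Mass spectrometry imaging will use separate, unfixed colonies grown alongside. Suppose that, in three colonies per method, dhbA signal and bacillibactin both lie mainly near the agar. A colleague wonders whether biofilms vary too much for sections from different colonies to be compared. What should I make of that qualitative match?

The dhbA reporter marks cells that have expressed the bacillibactin biosynthesis operon, while mass spectrometry imaging locates the siderophore itself. Because the methods need different preparations, using sister colonies is sensible. Colonies grown together for the same time on the same medium develop similar vertical gradients of oxygen and nutrients, and so have similar broad layers, even though their individual wrinkles differ.

Your colleague's concern would matter if you were aligning images pixel by pixel, or if the signal lay at the top in some colonies and the bottom in others. Your comparison concerns only a broad layer, and it appears in all six colonies across two independent methods. Variation large enough to undermine that should have shown up as disagreement among the replicates.

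I would accept the match. Provided the YFP exceeds the untagged background, you can report that dhbA expression and bacillibactin both concentrate near the agar at 48 h, consistent with production in that layer. Show the replicates at comparable distances from the colony centre.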